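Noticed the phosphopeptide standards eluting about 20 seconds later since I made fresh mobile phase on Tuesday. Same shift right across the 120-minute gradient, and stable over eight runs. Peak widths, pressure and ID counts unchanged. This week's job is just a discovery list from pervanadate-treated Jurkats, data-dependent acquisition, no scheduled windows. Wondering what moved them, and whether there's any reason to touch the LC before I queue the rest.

Leave the LC alone and queue the rest. A stable 20 second shift is about 0.3% of your gradient, and with unchanged peak widths, pressure and IDs, it won't affect an unscheduled DDA experiment.

The fresh mobile phase almost certainly moved them. Slightly less acetonitrile in B, or a small difference in acid content, is enough and falls within normal preparation variation.

As you load the queue:

1. Note the solvent change and new retention times in the log as your current baseline.
2. Check that there's enough of this batch to finish the set, and keep the bottles capped.
3. Keep injecting standards at your usual interval. Look again only if retention starts drifting, peaks broaden, pressure changes or IDs fall.

If you use match between runs, normal alignment will easily absorb the offset.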